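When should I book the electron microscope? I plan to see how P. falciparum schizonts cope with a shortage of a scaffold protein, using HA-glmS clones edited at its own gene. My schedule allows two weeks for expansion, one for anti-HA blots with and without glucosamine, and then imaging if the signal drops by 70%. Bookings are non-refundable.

Best answer. Your go-ahead depends on a relative fall within an engineered line. Such a threshold can be passed without creating any shortage, if the engineering has raised the starting point. Clones beginning at 2.5 times normal would pass yours with three quarters of the usual scaffold still present. You could pay for pictures of healthy schizonts and decide that the protein hardly matters.

For reasons not yet understood, this cassette can alter expression merely by being inserted. Your gene may be unaffected, but allow time to find out. Expand the unmodified parent alongside the clones, and arrange a native-protein antibody or targeted mass spectrometry now. Schedule three biological replicates of parent and clones, with and without glucosamine, measuring stage-matched protein and three cycles of growth. Book once treated clones are well below the parent's protein level, and reserve enough time to image all four arms.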